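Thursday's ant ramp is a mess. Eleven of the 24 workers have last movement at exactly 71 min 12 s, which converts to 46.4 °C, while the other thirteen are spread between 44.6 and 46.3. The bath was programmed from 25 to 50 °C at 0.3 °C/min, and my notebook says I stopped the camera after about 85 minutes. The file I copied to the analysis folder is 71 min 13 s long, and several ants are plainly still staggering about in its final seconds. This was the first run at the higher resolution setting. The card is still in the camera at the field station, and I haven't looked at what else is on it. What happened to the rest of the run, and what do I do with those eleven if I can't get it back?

The rest is most likely on the card as a second file. Many cameras split recordings at about 4 GB, and the higher resolution would have reached that limit sooner. Check the size of your copy, since something near 4 GB (or 2 GB) would all but confirm a size limit. Otherwise, the card may have filled, or the camera stopped through a flat battery or overheating, though your note about stopping it yourself favours a split. Either way, 46.4 °C is just where the video ends for those eleven.

Ask someone at the station to set the card aside before it gets reused, then copy the whole thing, including subfolders. Look for a clip of about 14 minutes, possibly with a different filename prefix. Join the two without re-encoding, for example with ffmpeg's concat function, check for a gap at the join, and rerun tracking on all 24. Some of the other thirteen may have moved again after the cut, particularly those scored near 46.3.

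If there is no second clip, keep the eleven as right-censored at 46.4 °C, meaning their CTmax was at least that high. Dropping them or treating 46.4 as their endpoint would bias the result downwards. Watch the last few minutes and also censor any ant that hadn't been still for long enough to call. Use Kaplan-Meier for the median and a Cox or censored normal model for comparisons. With thirteen of 24 down, the median is only just estimable, so repeat the run if you need a solid mean or the upper tail.

Before the next ramp, make a 100 minute dummy recording at the new resolution, on mains power with an empty card, to see whether the camera splits or stops. If it stops, go back to the old setting. It's also worth having your script flag any endpoint within a couple of minutes of the end of a video.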